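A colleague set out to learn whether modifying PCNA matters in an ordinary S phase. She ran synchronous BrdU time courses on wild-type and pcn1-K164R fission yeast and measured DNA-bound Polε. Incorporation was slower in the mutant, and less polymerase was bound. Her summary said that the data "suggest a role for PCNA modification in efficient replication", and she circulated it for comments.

Even "suggest" goes too far. Deleting the ubiquitin ligase Rad18 leaves bulk progression close to normal, and neither that deletion nor loss of the SUMO ligase Pli1 detectably reduces bound Polε. Both observations probably reflect harm done to PCNA by the substitution. Her summary should say that the allele impairs replication and is probably a partial loss of function.

The most valuable revision is genetic. She should run wild type, K164R, rad18Δ, rad18Δ K164R and pli1Δ together, timing entry and progression separately. A ubiquitylation phenotype must be common to rad18Δ and K164R without worsening in the double. A slight entry delay qualifies, as does increased temperature sensitivity of a Polδ mutant. Anything confined to K164R counts as an allele effect. Reports from different groups are mixed, so she needs to see how her own strains behave.

She should then compare rad18Δ with wild type locally, since totals can conceal its defect.

1. At each time point, divide the BrdU dot-blot signal by the signal after replication is complete to obtain G.
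2. Sequence the BrdU immunoprecipitates, normalise for depth and divide by unreplicated input in bins of roughly 300 bp.
3. Multiply each ratio by G and divide by that bin's fully replicated ratio.
4. Fit a cumulative normal against G for every bin, and compare strains at G = 0.25, 0.5 and 0.75. Late stretches between origins should trail while early origins keep pace.
5. Examine origin usage in hydroxyurea.
6. Look for reduced chromatin-bound PCNA late in S phase, and for additional single-stranded gaps by S1 digestion or labelled gap filling.
7. Measure ubiquitylation in denaturing extracts, as it is lost from native ones.

Her discussion can offer PCNA retention for Okazaki fragment completion as a model. It should acknowledge that K164R's weakness is unexplained and that single deletions leave redundant or other modifications possible.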